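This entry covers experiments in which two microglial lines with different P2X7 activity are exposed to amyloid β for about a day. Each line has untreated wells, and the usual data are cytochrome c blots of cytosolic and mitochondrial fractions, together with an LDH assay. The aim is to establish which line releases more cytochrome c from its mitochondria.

1. Save all medium, whatever the LDH result. Intact microglia appear to export cytochrome c in microvesicles, with P2X7-dependent loading, so cytosolic readings can shrink or reverse a difference.
2. Spin at 800 × g for 10 minutes at 4°C, and return the pelleted cells to the harvest so that detached cells count.
3. Spin the supernatant at 10,000 × g for about 30 minutes. Lyse these vesicles and add 1 µg of carbonic anhydrase to control loading.
4. Count and fractionate the cells, titrating digitonin for each line because sensitivity varies.
5. Blot known cell equivalents of all three fractions. Divide mitochondrial cytochrome c by a treatment-stable marker, such as VDAC, to obtain m.
6. Calculate each line's loss, L = 100 × (1 − m_treated/m_untreated). This is the main readout because it holds wherever released protein goes. Report the difference between lines with a confidence interval across independent experiments.
7. Check that cytosolic and vesicular gains explain the loss, since evidence for export is limited. If protein is missing, assay the remaining medium and call L net depletion.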